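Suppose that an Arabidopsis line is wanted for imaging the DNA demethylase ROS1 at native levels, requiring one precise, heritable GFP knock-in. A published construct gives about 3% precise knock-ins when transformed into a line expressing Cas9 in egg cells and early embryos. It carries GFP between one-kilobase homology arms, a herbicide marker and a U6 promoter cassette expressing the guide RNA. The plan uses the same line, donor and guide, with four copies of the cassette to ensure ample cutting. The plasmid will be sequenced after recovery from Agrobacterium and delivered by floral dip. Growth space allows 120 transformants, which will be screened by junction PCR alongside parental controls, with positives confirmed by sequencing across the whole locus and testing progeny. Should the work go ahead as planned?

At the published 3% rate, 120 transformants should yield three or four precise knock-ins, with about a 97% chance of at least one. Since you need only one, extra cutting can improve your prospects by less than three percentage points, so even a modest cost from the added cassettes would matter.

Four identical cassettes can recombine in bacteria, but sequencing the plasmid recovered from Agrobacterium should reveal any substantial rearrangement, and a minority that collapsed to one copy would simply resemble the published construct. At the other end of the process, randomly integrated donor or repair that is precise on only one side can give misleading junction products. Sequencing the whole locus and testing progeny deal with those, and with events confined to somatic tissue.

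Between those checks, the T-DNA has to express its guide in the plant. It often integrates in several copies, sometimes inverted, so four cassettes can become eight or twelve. Would all those copies buy you anything? Guide works only when bound to Cas9, whose supply your parental line fixes, and each break still needs homologous repair. A guide that already delivers 3% may leave little room for improvement.

Whether the copies actually hurt cannot be read from your plan, and what follows is what has been found experimentally. Repeated U6 promoters do not seem to cause appreciable silencing. Even so, adding cassettes to an efficient guide can reduce precise insertions to a fraction of their former rate, for reasons not established, while junction PCR looks as encouraging as ever. The evidence is sparse and laboratories only partly agree, so treat it as something to verify.

I would return to the published single cassette and keep your sequencing and progeny tests. If you later try four copies, run the original alongside and compare full-length precise alleles. I am confident that one cassette is the better use of your limited space, even though a loss with four is not assured.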